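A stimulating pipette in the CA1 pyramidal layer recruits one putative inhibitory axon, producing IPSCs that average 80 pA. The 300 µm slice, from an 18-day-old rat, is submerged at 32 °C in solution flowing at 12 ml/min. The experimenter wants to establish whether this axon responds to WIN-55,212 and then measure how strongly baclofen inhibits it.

CB1 suppression becomes detectable before it reaches a plateau. Waiting for that plateau loads tissue with lipophilic WIN, which then clears poorly. Classification requires only detection, so exposure can end early, probably before much accumulates.

It follows that you should apply 1 µM for 2 minutes at this flow and temperature. Averaged responses, failures included, drop roughly 40% in sensitive axons. Rinse without antagonist for about 5 minutes, and add baclofen only after a stable return to baseline. Verify that return every time, because support for this timing is thin.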